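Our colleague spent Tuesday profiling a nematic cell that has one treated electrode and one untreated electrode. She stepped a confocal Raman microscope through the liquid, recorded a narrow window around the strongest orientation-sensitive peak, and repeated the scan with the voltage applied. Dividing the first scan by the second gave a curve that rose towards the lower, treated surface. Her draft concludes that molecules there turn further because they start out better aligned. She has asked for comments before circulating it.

The explanation is plausible, but these scans cannot establish it. As the molecules turn, the refractive index met by the beam changes, shifting and deforming the focal volume. The effect on the signal varies with both depth and voltage, so it survives her division and could account for most of the slope.

The essential repair is to widen the spectral window to include a polarisation-insensitive band of the liquid crystal itself. For 5CB, she would pair 625 cm⁻¹ with the ring stretch near 1605 cm⁻¹. She should validate the pair by turning the laser polarisation on a uniformly aligned, untwisted cell. The ring stretch should oscillate and the reference should hold steady, or the correction will fail.

She should repeat the scans through a thin coverslip with a small pinhole, around 25 µm, since thick glass and wide pinholes blend the layers. To find the interface, she can use a 0.5 µm PMMA alignment layer containing roughly 1 mM [Fe(bipy)₃](BArF)₂. Under 532 nm excitation, its 1486 cm⁻¹ band is strongest at the interface, and a change on switching reveals altered focus. This marker should not be the denominator, because it does not share the liquid crystal's sampled volume.

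With polarisation along the rubbing direction, she should measure the sensitive intensity S and reference intensity N at every depth in both states, then plot R = (S_off/N_off)/(S_on/N_on). Her present curve is R multiplied by N_off/N_on. The error bars must carry the reference band's noise. Any slope that disappears was optical, and only what remains supports her conclusion.

Her claim about starting alignment needs its own evidence, from field-off S/N. She should also check that field-on spectra at 0° and 90° coincide, as expected for alignment along the viewing axis. Finally, a flat R would not exclude an anchored layer thinner than the microscope can resolve.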